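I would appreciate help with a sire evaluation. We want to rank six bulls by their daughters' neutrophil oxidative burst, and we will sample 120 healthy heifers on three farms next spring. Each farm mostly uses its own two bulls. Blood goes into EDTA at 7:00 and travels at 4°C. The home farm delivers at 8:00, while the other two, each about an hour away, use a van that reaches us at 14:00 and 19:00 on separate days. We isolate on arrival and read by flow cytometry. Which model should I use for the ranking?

Your tubes will be one, seven or twelve hours old at isolation, and that age tracks the sire. Chilled bovine neutrophils keep entering apoptosis in EDTA or ACD. Expect roughly a fifth to be dead or dying by six hours and a third or more by twelve, with reduced burst. The home bulls could win simply because their daughters' blood is fresher. A farm term cannot restore the cells, and it would absorb much of the sire difference.

Replace the van with direct deliveries, and start every isolation within three hours of the first bleed. An hour's drive, 20 minutes for packing and handover, and a 30-minute margin leave 70 minutes per batch. Match delays across farms, including your own, and interleave the sire groups.

Because the limit has only modest support, check paired tubes immediately and at the longest delay. Count how many preparations have at least 80% annexin V and propidium iodide double-negative neutrophils.

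Then plot burst against recorded delay and fit sire, farm and batch effects. Include daughters of shared bulls on each farm, or rank only within farms.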